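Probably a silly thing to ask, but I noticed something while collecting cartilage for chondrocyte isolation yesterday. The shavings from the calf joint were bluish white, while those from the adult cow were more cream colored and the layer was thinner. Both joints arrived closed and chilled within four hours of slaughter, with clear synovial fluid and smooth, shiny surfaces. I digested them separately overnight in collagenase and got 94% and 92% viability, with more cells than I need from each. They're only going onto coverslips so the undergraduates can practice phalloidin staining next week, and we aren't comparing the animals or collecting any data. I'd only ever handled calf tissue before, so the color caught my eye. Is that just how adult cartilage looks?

Yes, that's normal adult cartilage. Calf cartilage is more hydrated and translucent, which gives it that bluish white look. With age, its long-lived collagen accumulates yellowish glycation products and the tissue turns cream. The adult layer is thinner because much of the calf's thickness is growth cartilage that is later replaced by bone.

Smooth surfaces, clear fluid and viability above 90% all point to healthy tissue, so use either batch. Adult cells can be slower to attach and spread, so seed the coverslips fairly sparsely three or four days before the class to give the students good actin fibers to look at.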